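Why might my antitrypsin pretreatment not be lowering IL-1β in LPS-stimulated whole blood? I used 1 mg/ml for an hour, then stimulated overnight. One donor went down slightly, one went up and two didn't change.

The likeliest reason is that whole blood already contains plenty of antitrypsin. Plasma has about 1 to 2 mg/ml, so your controls may already show most of its effect. Your four donors look like ordinary scatter around no change.

I'd next compare whole blood with washed blood cells or PBMCs from the same donors in serum-free medium. Try 0, 0.5, 2 and 4 mg/ml, with matched vehicle and triplicate wells. Inhibition only after removing plasma would support this explanation. If you need whole blood, dilute it 1:10 or more in RPMI.

Your stimulus may also be too strong, since saturating LPS overnight can hide modest inhibition. Titrate from 0.1 to 10 ng/ml and sample at six hours as well. Washed cells may need the upper end because they lack plasma LPS-binding protein. Include 100 nM dexamethasone to show that the response can be suppressed.

If dexamethasone works but antitrypsin still doesn't, suspect the preparation. Check elastase inhibition, run a protein-only well for stimulatory contamination, and try a second source, ideally clinical grade. Published effects on IL-1β are mixed, so a negative result after those checks may well be real.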